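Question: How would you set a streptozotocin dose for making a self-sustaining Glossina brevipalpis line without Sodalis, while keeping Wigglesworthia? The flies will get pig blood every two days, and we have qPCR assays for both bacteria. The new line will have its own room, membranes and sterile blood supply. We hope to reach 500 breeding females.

Best answer: Reinfection from the parent colony is the usual concern, but your separate room and feeding supplies cover that.

I'd look instead at your measurements, both of which describe bacteria, when success depends on the health of their carrier. If a treatment acts on the host too, such assays can approve a dose that prevents breeding. Here, "Sodalis down, Wigglesworthia unchanged" could select a regimen that leaves hardly any founders.

Sparing Wigglesworthia does not guarantee fertility. G. morsitans morsitans keeps normal densities at 2.5–20 µg/ml, yet its ovaries degenerate and deposition ceases after cycle one, probably from the drug's own toxicity. At 0.5 µg/ml in every meal, it breeds on and yields Sodalis-free progeny.

That evidence comes from one colony on horse blood, so use it as a starting point. Offer 0, 0.25, 0.5 and 1 µg/ml from emergence onwards. Record larvae per living female for at least two cycles, and test the offspring by qPCR and culture. Take the lowest dose that combines clearance with continued births, and calculate cage numbers from its yield.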